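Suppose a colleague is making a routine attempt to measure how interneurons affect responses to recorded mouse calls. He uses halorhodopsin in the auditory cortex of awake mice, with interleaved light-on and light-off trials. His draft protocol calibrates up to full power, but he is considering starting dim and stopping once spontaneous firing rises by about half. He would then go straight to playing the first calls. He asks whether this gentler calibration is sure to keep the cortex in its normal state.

No, it is not sure to, although he should make the change. With the original protocol, strong silencing can eliminate sound responses and leave activity bursty well after the light ends. Both sets of trials would then share an altered state that their comparison could not reveal.

That warning rests on one group's unquantified observation, and laboratories differ in what they find. No harmful dose has been established. His target lies within the working range of a 25–100% rise, but that range is not a demonstrated safety limit. Nor is lost inhibition the only possible cause, since injured or deteriorating tissue can burst without any optogenetics.

What his revision lacks is a record of the cortex before exposure. He should collect spontaneous activity and responses to a few reference calls ahead of the first pulse. He should then compare light-off rates, burstiness and call responses with that record after calibration and at the end. Opsin-free mice and unlit sessions of equal length would help identify the source of any change.

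He should adopt the gentle calibration with these checks. If a shift persists, he should discard the later data and first try lower power in an unexposed animal.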